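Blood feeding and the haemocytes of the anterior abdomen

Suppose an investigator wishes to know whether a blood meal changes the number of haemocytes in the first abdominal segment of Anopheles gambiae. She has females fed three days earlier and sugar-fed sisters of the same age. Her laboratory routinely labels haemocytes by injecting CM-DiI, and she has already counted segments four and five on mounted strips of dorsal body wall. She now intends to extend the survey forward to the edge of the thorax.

At this position, the cells should be counted in the intact mosquito. The selectivity of CM-DiI depends on the condition of the surrounding tissue. In an unopened animal the dye marks haemocytes, but it also enters flight muscle fibres once they are disrupted. Bisecting the thorax, pulling off the abdomen or trimming muscle thus creates a bright background against which nearby cells disappear. Neither fixing nor washing should be presumed to stop this.

Each female is injected with about 75 µM CM-DiI and 0.75 mM Hoechst 33342 in PBS, with the entry wound kept small and distant from the field to be examined. She is incubated alive for 20 minutes at 27°C and then cold-anaesthetised. Next she is restrained, uncut and back uppermost, on a slide. The wings are displaced to uncover the junction, and the thorax is left uncompressed. Without delay, the observer focuses through the dorsal cuticle and counts labelled cells inside predetermined anatomical limits, using the nuclear stain for confirmation where possible. Anatomical dissection is done later or on other specimens.

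The benefit can be verified by scoring the same individuals twice, first whole and then dissected. For each mosquito:

Loss = intact count − dissected count

In the first segment, the loss is expected to be positive on average and accompanied by muscle fluorescence that was previously absent. Its size must be found from the investigator's own pairs, as no general conversion is available.

An intact count is not a complete census, because deep cells and those under heavy pigment may go unseen. The investigator should confirm that visibility is comparable in blood-fed and sugar-fed females and use one preparation for both. Her existing counts from segments four and five can stand, since these lie well away from the flight muscles.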